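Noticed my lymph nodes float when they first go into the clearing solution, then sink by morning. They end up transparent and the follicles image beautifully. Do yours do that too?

Floating and then sinking is normal for lymph nodes, and with transparent tissue and good follicle images there's nothing to fix.

Most clearing solutions are denser than the liquid the tissue arrives in, so the node floats until the solution has soaked through, much as tissue does in 30% sucrose. Sinking by morning is a handy sign that the exchange is largely complete. Keep using enough solution, with gentle rocking if convenient, so the top of the node stays wet.

If one ever stays up, look for attached fat or a trapped bubble. Trim the fat or nudge the bubble off, then give it another day in fresh solution. If it's clear throughout, you can image it whether it sinks or not.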